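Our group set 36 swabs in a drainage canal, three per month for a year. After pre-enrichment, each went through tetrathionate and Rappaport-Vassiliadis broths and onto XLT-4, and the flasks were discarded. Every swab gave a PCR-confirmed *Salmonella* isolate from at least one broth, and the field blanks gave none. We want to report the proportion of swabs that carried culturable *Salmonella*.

Start from how a swab gets its score. Of N swabs, B yield a confirmed isolate through a broth, and N − B do not. Among the latter, some number M may still have held culturable *Salmonella* in the pre-enrichment, since cells from surface water sometimes fail in both broths. The proportion we want is (B + M)/N.

Whenever there are broth-negative swabs, B/N can therefore be too low, and streaking their pre-enrichments directly onto XLT-4 helps to uncover M.

Missed positives can only come from those negatives, however, so 0 ≤ M ≤ N − B. Here every swab was positive through a broth. With B = N = 36, M must be zero, and no additional plate could have changed a score. Discarding the flasks cost this estimate nothing.

Use the usual calculation and report 36/36, or 100%, with detection in every month sampled. State the culture method and the clean blanks alongside it. The figure describes presence on these swabs and does not measure concentration in the canal.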